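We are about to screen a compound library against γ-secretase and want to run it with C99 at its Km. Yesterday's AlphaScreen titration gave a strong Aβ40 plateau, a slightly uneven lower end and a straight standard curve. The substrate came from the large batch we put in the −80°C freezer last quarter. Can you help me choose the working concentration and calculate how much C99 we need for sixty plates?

Your C99 has been frozen since last quarter, which puts that Km in doubt. Stored substrate can keep its plateau yet distort low-substrate signals, probably through aggregates bridging the beads. Synthetic standards will not reveal this. The evidence is one laboratory's qualitative observation, and the error could run either way.

Redo the titration immediately after eluting, neutralizing and quantifying new C99, and read it promptly. Dilute samples below 5 nM C99, or dilute less if Aβ becomes too scarce to measure, always matching C99 in the standards. Serially dilute the low-substrate reactions and confirm that concentration times dilution factor holds steady within replicate error. If no range does, repeat with another fresh preparation.

Then fit v = Vmax[S]/(Km + [S]) and use the apparent Km as your working concentration. The amount needed is that concentration × reaction volume × well count, plus dispensing losses.

Because the screen itself runs below saturation, plan a purification for each screening day. Rely on frozen stock only if its reactions pass the same dilution test.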